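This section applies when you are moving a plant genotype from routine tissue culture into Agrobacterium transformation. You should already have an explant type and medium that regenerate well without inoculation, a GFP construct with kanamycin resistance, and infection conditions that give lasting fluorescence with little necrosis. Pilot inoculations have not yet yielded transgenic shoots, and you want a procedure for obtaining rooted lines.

1. Compare hormones on inoculated explants under selection, because ordinary regeneration can greatly overpredict transgenic recovery.
2. Include both indole-3-acetic acid and indole-3-butyric acid as separate treatments. Adjusting the dose of an unsuitable auxin may never produce shoots.
3. Cross each, at 0.1–0.5 mg/L in 0.1 steps, with benzyladenine at 1.5, 2.0, 2.5 and 3.0 mg/L. A response can vanish within one auxin step. Keep your original medium as a reference.
4. Assign about 3/p explants per treatment, where p is the success rate you hope to detect. This gives a 95% chance of at least one shoot. Use at least four plates and multiple infection batches.
5. Maintain each combination from preculture through shoot formation, so that buds develop on the medium being judged.
6. After co-cultivation, wash with timentin and transfer fortnightly on 150 mg/L timentin and 50 mg/L kanamycin. Check that uninoculated controls are suppressed, since weak selection admits escapes.
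7. Rank by independent GFP-positive shoots per inoculated explant, because callus may never regenerate. Confirm rooted plants by transgene PCR, negative vir PCR and Southern blotting.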